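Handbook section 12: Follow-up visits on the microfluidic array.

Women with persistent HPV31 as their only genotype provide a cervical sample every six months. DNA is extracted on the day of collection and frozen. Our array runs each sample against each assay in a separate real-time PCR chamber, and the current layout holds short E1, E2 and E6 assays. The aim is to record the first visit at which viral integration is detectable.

1. Replace the short assays with five HPV31-specific probe assays of 1–2 kb, covering E1, E2, E4/E5, L2 and L1 with minimal gaps. This matters most, because a disruption registers only when it interrupts an amplicon. A break between short sites or in a late gene would be missed at every visit.
2. Include an E6/E7 reference of comparable length. This region usually survives integration, and matching lengths keeps fragmentation from resembling viral disruption.
3. Lengthen extension and give each assay its own standard curve. Long products may amplify poorly in tiny chambers, so move to plates if efficiency is inadequate.
4. Record the lowest tile-to-reference copy ratio for each visit, since averaging would dilute a single break.
5. Provisionally score values under 0.1 as integrated, 0.1–0.9 as mixed, and over 0.9 as presumed episomal. Check these boundaries with repeated intact controls, because they may not transfer to the array.
6. Flag negatives with high viral loads, since episomes can conceal integrants. Sequence junctions in some newly positive samples, since deleted episomes also lower ratios.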